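Seeing the sensor HyPerRed fade in yeast under blue light, you might decide that peroxide, which brightens it, is falling. Peroxide is actually rising. The light that generates it also bleaches the sensor, and bleaching wins.

Similarly, a bacterial promoter's response to oxidants can look too small when measured through β-galactosidase, probably because oxidants harm that enzyme or its synthesis, each to a different degree. In both cases the stimulus appears to have a second target, the indicator itself.

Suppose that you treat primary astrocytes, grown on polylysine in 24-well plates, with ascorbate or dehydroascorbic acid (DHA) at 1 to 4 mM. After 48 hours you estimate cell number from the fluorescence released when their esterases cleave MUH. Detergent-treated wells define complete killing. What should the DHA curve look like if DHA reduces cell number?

Match the parts before predicting.

| Stimulus | Quantity wanted | Indicator | Error |
|---|---|---|---|
| Blue light | Peroxide | Sensor brightness | Low |
| Oxidant | Promoter activity | β-galactosidase | Low |
| DHA | Cell number | Esterase activity | Possibly high |

The curve need not fall, so DHA could be wrongly declared harmless. The analogy cannot supply that direction, which comes from limited evidence in glioblastoma cells. There, MUH can remain nearly flat at 4 mM DHA while the protein stain sulforhodamine B (SRB) declines by as much as half, although the assays agree for ascorbate. Greater activity per remaining cell might explain this, but is untested.

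To learn whether astrocytes behave similarly, read MUH, wash, and fix the same wells in 10% trichloroacetic acid for 30 minutes at 4 °C. Stain with 0.4% SRB, and count parallel wells. Compare percentages of control at every dose, and follow SRB and counts wherever they fall without MUH.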